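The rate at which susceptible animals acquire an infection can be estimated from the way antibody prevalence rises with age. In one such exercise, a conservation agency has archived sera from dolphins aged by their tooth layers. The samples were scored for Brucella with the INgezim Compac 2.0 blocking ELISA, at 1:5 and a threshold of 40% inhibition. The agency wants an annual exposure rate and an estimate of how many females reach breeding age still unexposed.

Retest the archive at a final serum dilution of 1:20 before fitting any curve. Combine 5 µL of serum with 95 µL of diluent in each well, and retain the 40% threshold. The existing scores come from a livestock dilution at which nearly a quarter of unexposed dolphins may appear positive, probably because concentrated serum itself interferes with binding. A model would treat these errors as exposures, overstating the annual rate and understating the number of unexposed females. A dilution of 1:10 only reduces the error, while 1:40 sacrifices true positives.

Evidence for 1:20 remains limited. Confirm it by running culture-positive sera and dozens of documented negatives from captive dolphins without wild contact, in duplicate, at all four dilutions. Prefer the most sensitive dilution that produces no false positives.

Then fit the new scores. With a constant exposure rate λ, lasting antibodies and no excess mortality, prevalence at age a is 1 − exp(−λa), and the unexposed fraction is exp(−λa). Repeat the fit over a range of plausible test sensitivities, because weak or early responses may go undetected.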